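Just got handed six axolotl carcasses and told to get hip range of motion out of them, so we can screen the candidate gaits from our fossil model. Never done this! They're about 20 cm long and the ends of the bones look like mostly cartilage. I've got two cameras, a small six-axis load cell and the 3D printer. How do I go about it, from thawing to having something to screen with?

I'd film marker clusters while moving the femur through the load cell, practising on one animal first. Thaw overnight in the fridge and keep everything wet with amphibian Ringer's. Remove the muscle, sparing capsule and cartilage.

Clamp the pelvis in a printed cradle and attach a light rod to the femoral shaft. Put at least three markers on each side of the joint, and calibrate the cameras about 60 to 90 degrees apart. Sweep slowly through combinations of protraction, elevation and twist, stopping at a consistent torque, chosen where your practice hip stiffens. Check that the cell resolves this, and repeat early poses to detect damage.

Express poses in your fossil model's axes, and wrap an alpha shape around them in cosine-corrected Euler space. Living salamanders can walk outside such an envelope, possibly because individuals differ and safe torques miss the margins. Compare each animal's limits, and keep gaits that overshoot by about that spread, which can be tens of degrees. Reject those far beyond it or requiring bone collision or dislocation, allowing for the fossil's missing cartilage. Ideally, also check against live walking poses.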